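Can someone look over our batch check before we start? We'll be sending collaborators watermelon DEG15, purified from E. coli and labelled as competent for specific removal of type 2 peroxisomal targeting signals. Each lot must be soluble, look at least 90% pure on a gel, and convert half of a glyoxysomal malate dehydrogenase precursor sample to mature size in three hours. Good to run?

Best answer: Only one of your criteria tests function, so ask whether a bad lot could meet it. A hurdle low enough for defective material gives reassuring passes indefinitely.

Yours is low because that particular junction is unusually protease-sensitive. An unrelated endopeptidase cleaves it correctly, and so does DEG15 with only general activity. You could ship lots that lack the very property on the label.

This conversion can't certify specific processing, so make release depend on both thiolase and citrate synthase precursors. Incubate them with fresh enzyme at 30°C for three hours and overnight, and demand discrete mature bands absent with buffer or inactive enzyme. The assay needs validating, preferably against plant-derived dimer. All your soluble lots may fail, even in 2 mM calcium plus calmodulin. Reject any that cut only malate dehydrogenase.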